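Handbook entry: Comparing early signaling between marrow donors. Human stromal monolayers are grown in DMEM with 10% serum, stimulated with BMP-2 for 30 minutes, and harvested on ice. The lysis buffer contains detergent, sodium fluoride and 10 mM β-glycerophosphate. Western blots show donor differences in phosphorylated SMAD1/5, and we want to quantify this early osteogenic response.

1. Check where the β-glycerophosphate goes. In culture medium, its uneven hydrolysis changes free phosphate and osteoblast markers, which is the reason to substitute 3 mM sodium phosphate. Here it enters only at lysis.
2. Keep the buffer unchanged, because the compound serves as a phosphatase inhibitor and never feeds living cells.
3. Normalize phosphorylated to total SMAD as usual, and compare with each donor's unstimulated control to isolate the response.
4. Revisit phosphate supply only for mineralization cultures. Reports on substitution conflict, so check it with spent-medium assays then.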